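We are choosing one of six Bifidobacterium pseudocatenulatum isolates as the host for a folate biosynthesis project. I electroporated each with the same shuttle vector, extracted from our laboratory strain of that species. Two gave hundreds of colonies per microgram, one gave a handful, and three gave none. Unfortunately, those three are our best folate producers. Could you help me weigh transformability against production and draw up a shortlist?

Retest all six with vector purified from dam⁻ dcm⁻ E. coli before dropping any. Your ranking may reflect compatibility with the laboratory strain's methylation. Even within a species, a donor's marks can fail to protect and can depress yields below those of unmethylated plasmid. How commonly this happens is unknown.

For each isolate, compare equal amounts of both preparations on one cell batch, in triplicate, including a no-DNA control. Calculate colonies ÷ (micrograms × fraction plated), and default to unmethylated DNA unless the donor beats it. Then shortlist the strongest folate producers that give enough transformants for your work.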